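Watch toads for an hour in an arena with one half sprayed with pesticide, and you might decide that they don't mind it. Over a full day, they can clearly avoid the same product. Some simply haven't moved at first, so adding toads cannot rescue the short test. In general, an observation that closes before a response develops reports delay as inability, however well it is replicated.

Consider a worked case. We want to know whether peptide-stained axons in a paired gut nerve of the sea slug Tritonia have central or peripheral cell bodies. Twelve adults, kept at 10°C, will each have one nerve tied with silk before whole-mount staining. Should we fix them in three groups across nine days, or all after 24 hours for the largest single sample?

The second design stakes everything on one brief interval, within which a gradual change would pass for none. Its 24 hours, justified by fast axonal transport, correspond to the toads' first hour, and its twelve slugs to the extra toads. It could yield twelve matching negatives and the false verdict that ligation reveals nothing here.

There is specific reason for suspicion. In living Aplysia near 15°C, peptide staining in a tied esophageal nerve is unaltered at one day and variable at two. By three it fades on the side cut off from the cell bodies, probably as axons degenerate, and the expected accumulation may not appear.

Tritonia needs its own time course, and because a fixed nerve, unlike a toad, cannot be watched further, that takes separate groups. Fix four animals each at, say, three, six and nine days. Compare both segments with the untied partner, and place most cell bodies on the side opposite any consistent loss.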